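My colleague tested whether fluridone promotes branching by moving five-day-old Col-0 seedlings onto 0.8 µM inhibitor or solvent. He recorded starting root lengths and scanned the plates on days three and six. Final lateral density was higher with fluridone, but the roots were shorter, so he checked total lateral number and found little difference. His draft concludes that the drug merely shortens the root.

That conclusion probably throws away a real induction. After transfer, fluridone raises lateral number on the root already formed and sharply lowers it on the root formed next. A flat total is compatible with both effects being large. Recounting just the new growth would also mislead, by showing only inhibition.

He should measure each recorded starting length down from the root–shoot junction to approximate the old tip position. On the day-three scans, he should count emerged laterals and measure length on each side, then compare each segment with the same segment in controls. More laterals on the upper segment cannot be explained by dividing by a shorter root. Claiming more initiation, as opposed to earlier emergence, would also require staging primordia.

He should then repeat the scoring for day six, bearing in mind that it combines an early auxin rise, the apparent stimulus, with later carotenoid shortage. Next time, marking tips and imaging daily will sharpen the boundary and confirm the timing on his plates.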